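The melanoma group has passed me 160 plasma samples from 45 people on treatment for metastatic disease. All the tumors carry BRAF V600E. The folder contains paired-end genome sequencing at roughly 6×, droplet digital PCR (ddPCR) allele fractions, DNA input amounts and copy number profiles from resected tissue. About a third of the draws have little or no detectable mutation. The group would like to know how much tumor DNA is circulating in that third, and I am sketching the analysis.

These data begin with dying cells shedding DNA into blood, where tumor fragments mix with a normal background. ddPCR counts mutants at a single position, while ichorCNA infers the mixture from gains and losses across chromosomes. One signal can be missing while the other is strong, so I must not use the BRAF detection limit as an upper bound.

Nor can I predict ichorCNA's low end. It may stall near 5% even with our depth and low-purity starting values. It may instead go under 3% or hit zero on plasma that contains tumor DNA.

First, and most important, I will locate our floor by running healthy samples withheld from the normal panel alongside patient samples with independent evidence of low burden. Patient background can sit several points above donor background.

Second, I will correlate the two assays within quartiles of positive allele fraction, since high samples can carry an overall correlation. Wherever estimates stop falling with ddPCR, I will report them as unquantifiable.

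Third, I will regard negatives far above the floor as plausibly real and compare them with the resections, adjacent draws and clinical history. The chance of sampling no mutant is about exp(−300 × ng assayed × expected allele fraction). For 4 ng and an expected 0.08, that is exp(−96), which would rule out scarce input without identifying the cause.

Fourth, if the group needs numbers beneath the floor, I will compute GC-corrected ratios of 100–150 bp to 151–220 bp fragments in 5 Mb bins. Their first two principal components, arm-level aneuploidy summaries and weights from a normal mixture fitted to fragment lengths will feed a random forest predicting ddPCR allele fraction. Doubling that approximates tumor fraction only for a diploid heterozygous mutation.

Finally, I will validate by withholding entire patients and scoring the low range separately. Agreement with ichorCNA will not be independent confirmation, since both use the same reads.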